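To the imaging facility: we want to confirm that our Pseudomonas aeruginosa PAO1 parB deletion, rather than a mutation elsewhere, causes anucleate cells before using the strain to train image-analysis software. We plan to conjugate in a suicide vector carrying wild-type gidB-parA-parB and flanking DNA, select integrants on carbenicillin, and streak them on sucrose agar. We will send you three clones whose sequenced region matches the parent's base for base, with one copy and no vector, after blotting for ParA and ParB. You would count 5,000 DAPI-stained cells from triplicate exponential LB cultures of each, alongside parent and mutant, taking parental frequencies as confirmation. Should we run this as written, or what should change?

I like restoring the native locus, because it avoids the dosage problems of plasmid complementation, and excess ParB can itself disturb segregation. A distant mutation would survive the repair and keep producing anucleate cells, which is the distinction wanted. A new suppressor could mimic rescue, but hardly in all three clones.

The counting seems sound too. With 5,000 cells per culture, a defect of a few percent gives a hundred or more events against very few in the parent. Repair would also reverse any polar effect of the deletion, but that would still be a consequence of the deletion, so it doesn't undermine this claim or the training images.

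If all three clones looked parental and the conclusion were nevertheless wrong, what would I have trusted? I would have assumed that the exchange changed only parB. Yet the incoming DNA also covers gidB, parA and the flanks, and can overwrite any mutation there. That is an especially relevant place for one, since the homology arm used to make the deletion probably included parA, and an error in that arm could have entered with it. A damaged ParA would itself produce anucleate cells. Choosing clones that match the parent base for base guarantees that both lesions would have been removed together.

Would the planned checks reveal this? Sequencing the repaired clones cannot show what was there beforehand, and a blot can miss a missense change. Loss of ParB is quite sufficient to explain the phenotype, so I doubt there is a second lesion. Still, excluding one is the whole purpose, and nothing stated says the mutant has been sequenced across this interval. The same primers would largely do the job.

I would run it with one addition: sequence the deletion strain across the entire region carried by the repair vector, confirming that the deletion is its only difference from the parent there. A hidden neighbouring mutation is a small risk, but the repair would erase it unnoticed. With that excluded, I would confidently accept parental frequencies as confirmation.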